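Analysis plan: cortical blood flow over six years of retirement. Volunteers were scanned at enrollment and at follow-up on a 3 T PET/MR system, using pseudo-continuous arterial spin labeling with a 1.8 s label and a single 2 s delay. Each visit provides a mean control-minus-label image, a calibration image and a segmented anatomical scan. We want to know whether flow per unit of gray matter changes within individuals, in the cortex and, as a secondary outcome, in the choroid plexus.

We will correct for partial volume with three compartments: gray matter (GM), white matter (WM) and cerebrospinal fluid (CSF). Labeled water reaches CSF even at our routine delay and lingers there. A GM/WM model credits it mostly to GM, inflating signal by roughly 10% in cortex and 30% in plexus. As sulci widen between visits, that error could mask a decline.

Each visit's own tissue fractions, p, will be resampled to its perfusion grid. Within 5×5 in-plane neighborhoods, we will solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares, then convert the pure signal mGM to flow with the standard single-delay equation.

The coefficient mCSF will not be an outcome. It absorbs signal from arteries crossing the fluid, so it cannot measure blood–CSF exchange, and it is unstable where fluid is scarce.

Gains should be somewhat smaller with one delay than with several, and better accuracy is established only in simplified simulations. We will therefore also fit without CSF and check that including it lowers estimates chiefly beside sulci and ventricles.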